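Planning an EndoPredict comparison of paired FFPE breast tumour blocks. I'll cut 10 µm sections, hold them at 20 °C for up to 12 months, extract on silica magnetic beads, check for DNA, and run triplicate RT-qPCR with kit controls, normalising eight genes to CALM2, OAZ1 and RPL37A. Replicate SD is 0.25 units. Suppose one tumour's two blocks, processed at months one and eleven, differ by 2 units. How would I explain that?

The obvious reading is that the blocks contain different tissue. With a replicate SD of 0.25, the SD of a difference between two scores is about 0.35, so 2 units is nearly six SDs. Regional differences in proliferation or hormone-receptor signalling, or in the proportions of invasive tumour, stroma and normal tissue, could produce that gap.

The alternative is that ten extra months of storage degraded the RNA in the later sections. Cut sections are exposed to air and moisture, so some loss of amplifiable RNA is plausible. However, the assay uses short amplicons designed for already fragmented FFPE RNA, and it scores expression relative to three references from the same extract. General damage raises target and reference Ct values together and largely cancels. A 2-unit shift would need substantial selective loss, roughly a cycle or more across several genes relative to the references, in directions that add up in the score. That is unlikely at 20 °C in samples that still meet the assay's input criteria. The DNA check and kit controls cover genomic contamination and run failure.

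The tissue explanation holds. I would report a real difference between the sampled regions, compare their H&E sections for tumour content and morphology, and see which genes drive the gap. I would also record whether the scores straddle the EP risk cut-off of 5. Section storage is unlikely to contribute more than a small part.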